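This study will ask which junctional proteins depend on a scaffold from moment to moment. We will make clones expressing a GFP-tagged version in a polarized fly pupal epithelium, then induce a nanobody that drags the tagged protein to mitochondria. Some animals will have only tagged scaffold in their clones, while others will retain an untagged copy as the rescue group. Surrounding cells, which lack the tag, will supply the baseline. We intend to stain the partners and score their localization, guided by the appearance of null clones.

The rescue group and the baseline will be tested before either is used. In pupal wings, sequestering tagged Dishevelled releases Prickle into the cytoplasm despite untagged Dishevelled, perhaps because abrupt loss loosens complexes held by many contacts. The release reaches untagged cells distal to the clone, but not proximal ones. Null clones show no release, so they cannot tell us whether our scaffold will behave similarly.

Step 1. We will express the nanobody directly from a heat-shock promoter for two hours at 38°C. Longer shocks kill pupae, and slower approaches such as RNAi leave junctional Dishevelled after several hours. We will confirm that our tagged scaffold has cleared.

Step 2. We will fix one set immediately and another an hour later. After Dishevelled cleavage, Prickle returns to membranes within that hour, spotty and unpolarized, whereas Flamingo loses polarity only by the later time. Either sample alone could miss a response.

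Step 3. At both times we will stain several partners, including in clones carrying both scaffold forms. One unmoved partner is insufficient, since Diego stays at membranes while Prickle leaves. Uninduced animals, heated animals without nanobody, and animals expressing nanobody without its target will be processed alongside.

Step 4. We will measure cytoplasmic intensity in a circle of fixed size placed clear of membranes, starting inside the clone and moving outward one cell at a time. Each side will be kept separate, and each position averaged per animal and compared with the control animals.

Step 5. If a partner moves despite the untagged copy, that genotype will lose its status as a rescue. Should we need one, we will try a higher dose, which may also fail and must pass the same test. If the response crosses the clone border, our baseline will come from cells beyond its reach or from separate animals.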